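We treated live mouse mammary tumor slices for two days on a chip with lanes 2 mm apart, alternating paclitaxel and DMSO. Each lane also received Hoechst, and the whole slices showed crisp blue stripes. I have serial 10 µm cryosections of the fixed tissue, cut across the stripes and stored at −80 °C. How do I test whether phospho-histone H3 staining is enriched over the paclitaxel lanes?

Keep those slides out of PBS until you have recorded the stripes. Wetting can redistribute Hoechst across all nuclei, even in fixed tissue, so a conventionally stained slide may no longer reveal your lanes.

1. Thaw the slides in a closed, desiccated container and let them air-dry in darkness.
2. Acquire whole-section images of the dye and outline, using no liquid or coverslip. Look for a labeled delivery surface and bands about 2 mm apart that agree with the intact slices.
3. Stain the same sections for phospho-histone H3. DAPI is fine at this stage.
4. Match each result to its dry image by contours and holes, without consulting the mitotic signal.
5. Copy over the lane centers. Calculate positive area divided by tissue area in strips of constant depth and width, much wider than your alignment error.

Compare paclitaxel lanes with DMSO lanes, since the gaps may have received drug. To confirm that 2 mm separates them adequately, deliver your top dose through a lone lane and measure the reach of its effect.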